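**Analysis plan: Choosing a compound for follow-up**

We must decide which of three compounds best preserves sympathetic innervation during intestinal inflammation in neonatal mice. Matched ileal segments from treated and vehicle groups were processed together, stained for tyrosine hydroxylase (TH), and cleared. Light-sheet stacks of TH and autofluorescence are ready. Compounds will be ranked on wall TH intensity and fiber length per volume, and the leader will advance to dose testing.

Unnoticed peeling of muscle and myenteric plexus could make a protective compound look ineffective, while bright mesenteric bundles left inside autofluorescence outlines could promote a useless one. Before ranking, a blinded analyst will therefore examine 3D surfaces of both channels from every angle, since individual images barely reveal peeling. Both endpoints will come solely from wall retaining complete myenteric and submucosal plexuses, excluding mucosa and lumen. Incoming bundles will be traced with TH displayed and removed. Because these errors are unquantified, we will also check whether the ranking changes without trimming.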